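How long does a label stay true? A chemist may set a trifluoromethyl compound to crystallise in ethanol and water and, weeks later, collect handsome crystals in which that group has become an acid. Interpreted with the original formula, the X-ray data can conceal the substitution.

A virologist's label can expire in days. Refrigerated respiratory syncytial virus keeps its fusion protein, but the protein spontaneously refolds, losing the shape that certain antibodies recognise. Fixation helps only if applied beforehand. Both samples transform while apparently doing nothing.

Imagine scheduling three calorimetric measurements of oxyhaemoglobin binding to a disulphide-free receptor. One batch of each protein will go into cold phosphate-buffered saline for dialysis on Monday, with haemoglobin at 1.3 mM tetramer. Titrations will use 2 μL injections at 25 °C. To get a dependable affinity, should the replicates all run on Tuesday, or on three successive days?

Either timetable lets a reactive substance stand, and replicates cannot reveal a change that they all share. The dialysis bag is this experiment's crystallising vial. Inside it, oxyhaemoglobin produces oxidants that probably deface the binding surface, leaving protein that, like the refolded viral one, is present but unrecognised. Three flat traces could agree perfectly and be wrong.

Even Tuesday may be too late, because one night at 4 °C without reductant can abolish detectable binding by millimolar oxyhaemoglobin. As with the virus, protection should come first. Dialyse both proteins with fresh 1 mM β-mercaptoethanol, then run the replicates and a haemoglobin-into-dialysate blank the next day, since longer protection is untested. If the runs must be spread out, gel-filter fresh proteins each day and promptly titrate 600–800 μM receptor into 20–40 μM haemoglobin, with a receptor-into-buffer blank.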